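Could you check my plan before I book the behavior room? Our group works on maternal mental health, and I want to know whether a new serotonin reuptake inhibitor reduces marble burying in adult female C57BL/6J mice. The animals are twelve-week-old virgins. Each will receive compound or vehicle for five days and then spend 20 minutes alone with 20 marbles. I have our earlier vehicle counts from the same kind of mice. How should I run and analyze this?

Randomize the females to compound or vehicle and run the standard test as you have planned it. Mice like yours often bury around half the marbles, which leaves ample room for a decrease.

The design would need changing for lactating dams tested beside their pups. Those animals bury only about one marble in 20, in a familiar or a new cage, so the litter has to be removed before a reduction can show. Your mice are virgins tested alone, and your earlier vehicle counts are the right planning baseline.

Take the SD from those counts and use about 16 × (SD / expected difference)² mice per group for 80% power. Acclimate each mouse for 30 minutes on 5 cm of sawdust, add the marbles, and have a blinded observer count those at least two-thirds covered after 20 minutes. Report the difference between groups with its confidence interval, and check rotarod performance and activity for sedation.

Your conclusion will apply to nonlactating females, whose drug sensitivity can differ from that of nursing mothers.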